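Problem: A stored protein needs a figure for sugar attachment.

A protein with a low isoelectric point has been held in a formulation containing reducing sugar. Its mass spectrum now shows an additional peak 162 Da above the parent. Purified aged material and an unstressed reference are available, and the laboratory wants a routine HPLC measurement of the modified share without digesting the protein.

Load the protein onto a boronate column in 100 mM ammonium acetate at pH 8.6, with no magnesium. This can be enough to retain most glycated protein. The conventional 250 mM buffer and magnesium supplements can also retain unmodified acidic protein, which is then miscounted as glycated.

Tune the salt using both materials, after size exclusion cleanup. Reduce it to minimize the reference's bound peak, stopping before replicate injections become erratic.

Release the bound protein with 400 mM sorbitol in loading buffer, and verify that a higher concentration recovers nothing further. Incomplete elution biases the result downward. Divide the bound area by the sum of bound and flow-through areas, using blank-corrected 280 nm traces, and report both materials.

Reducing salt also lowers binding of aged protein, so examine both fractions by intact mass. Only substantial glycated protein in the flow-through justifies restoring salt. Unglycated degradation products in the eluate mean the figure still runs high.

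Evidence for these values is limited to one enzyme and column type. Antibodies may benefit from salt or Tris, so test each additive against the reference.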